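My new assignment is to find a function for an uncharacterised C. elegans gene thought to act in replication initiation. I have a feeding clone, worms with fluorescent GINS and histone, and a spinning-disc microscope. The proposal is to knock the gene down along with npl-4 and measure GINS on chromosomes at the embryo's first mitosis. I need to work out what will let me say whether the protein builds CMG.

Retained mitotic CMG would tell me that assembly happened. An empty image would leave me stuck, since SLD-2 depletion can give one too, and SLD-2 activates the helicase after GINS and CDC-45 have bound. What I need most is the start of the cycle in the very embryos I score at mitosis.

I will feed L4s for 48 hours at 20 °C, then take frames 10 seconds apart at 24 °C from anaphase of meiosis II through first mitosis. All four groups get npl-4 RNAi. One gets nothing more, and the others also lose my protein, DNSN-1 or SLD-2. I must confirm depletion. Should it be poor, I can try GFP RNAi against a GFP-tagged allele, switch to mCherry reporters and check for loss of green fluorescence.

Early GINS that is gone by mitosis means discarding the mitotic measurement. My first substitute will be GINS on the still-condensed maternal chromosomes. If they open late and hold GINS meanwhile, as they do without SLD-2, I will favour activation. If they open late with none, matching the DNSN-1 control, I will favour assembly once licensing proves normal. Reading an intermediate signal as partial assembly would take further validation with known controls.

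An activation claim also needs bound CDC-45 and less early EdU. SLD-2 loss leaves roughly a quarter of normal incorporation, but failed assembly lowers it too. I can admit EdU by mixing one part perm-1 RNAi bacteria with four parts of the other bacteria, then pulse for 10 minutes. The nominal 20 mM is a thousand times a cell-culture dose, so I will verify it beforehand.

Finally, I will repeat the knockdown in mcm-10 deletion worms. A longer delay and still less synthesis, with GINS and CDC-45 accumulating, would fit a partly redundant activator.

I am booking the microscope for full movies starting at meiosis II.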